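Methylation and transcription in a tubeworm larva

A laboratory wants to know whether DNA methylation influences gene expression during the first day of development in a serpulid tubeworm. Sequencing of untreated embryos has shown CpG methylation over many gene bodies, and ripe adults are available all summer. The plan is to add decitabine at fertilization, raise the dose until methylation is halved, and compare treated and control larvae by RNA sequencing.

Such expression data arise from two processes: methylation is diluted as DNA replicates, and the drug injures cells. Cytidine analogs cause both by trapping methyltransferases, and the balance varies even among annelids. In *Owenia*, decitabine blocks cleavage, 5-azacytidine disrupts development without detectable demethylation, and zebularine removes only a few percent. Insisting on halving may therefore kill the embryos.

Begin with a side-by-side pilot, using matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM and the non-nucleoside inhibitor GSK-3484862 at about 5 µM, which works in *Nematostella* but needs testing in annelids. Score cleavage, gastrulation, survival and larval anatomy. Measure methylation in at least three crosses by shallow enzymatic methyl sequencing with conversion controls.

Choose the lowest dose that reproducibly lowers methylation while preserving gastrulation and the body plan. For 80% power, use about 8(s/d)² + 2 crosses, where d is the mean paired loss and s is the standard deviation of paired differences. Confirm the loss globally in the main experiment. Attributing expression changes to it requires independent evidence, such as genetic disruption.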